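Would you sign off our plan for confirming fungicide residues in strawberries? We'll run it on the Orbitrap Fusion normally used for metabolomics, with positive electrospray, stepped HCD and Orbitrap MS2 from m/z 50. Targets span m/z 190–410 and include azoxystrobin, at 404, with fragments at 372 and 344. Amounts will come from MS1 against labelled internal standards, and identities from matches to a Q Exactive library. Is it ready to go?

Ion suppression by fruit extract is the obvious concern, but your labelled standards should correct the amounts for that.

I'm more interested in your carrying a wide acquisition range from one instrument design to another. Identical settings needn't give an identical response across that range, since the signal travels through different hardware. Any comparison of patterns then inherits the difference.

Here the pattern is the fragment spectrum, and the vulnerable part is its upper end. Azoxystrobin could give a clear MS1 peak yet fail confirmation because 372 and 344 are too faint. Your lightest fungicides would still match nicely, making that false negative easy to believe.

Although a first mass of 50 works on a Q Exactive, a Fusion can detect HCD fragments poorly above about five times that value, probably because it doesn't transmit the whole span efficiently. This threatens targets over roughly 250. Some labs see it and others don't, so test yours before running samples.

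Acquire azoxystrobin, a light target and a middling one from 50, 70, 85 and 100, without changing collision energy or ion filling. Compare the heavy ions' absolute intensities. If they climb with the start, move to about 85, which should cover you to 425, and validate a separate scan from 50 for light targets needing smaller fragments. Then compare with the library over the shared mass range only, inspecting the heavier fungicides individually.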